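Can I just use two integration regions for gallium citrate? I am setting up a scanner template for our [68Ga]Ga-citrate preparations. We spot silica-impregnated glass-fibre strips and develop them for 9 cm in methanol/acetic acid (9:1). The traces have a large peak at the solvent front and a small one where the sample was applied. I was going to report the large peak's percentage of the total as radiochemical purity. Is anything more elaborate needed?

Two regions are enough. Report 100 × front counts / total counts, corrected for background and decay.

That calculation can read high with Whatman paper in aqueous acetate, where some free gallium may travel with the citrate, and changing to iTLC-SG is the remedy. You already have iTLC-SG, and your methanol/acetic acid leaves free gallium at the origin, so go ahead.

Reports differ among labs, so confirm that your routine eluate control stays at the origin. Colloid is measured as usual, at the origin of a second iTLC-SG strip run in acid-citrate-dextrose.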